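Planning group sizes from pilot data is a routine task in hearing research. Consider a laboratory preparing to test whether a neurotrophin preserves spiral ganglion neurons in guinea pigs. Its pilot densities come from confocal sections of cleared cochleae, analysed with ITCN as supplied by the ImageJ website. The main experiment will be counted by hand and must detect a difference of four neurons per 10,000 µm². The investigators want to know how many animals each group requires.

The pilot and the planned experiment must first be put on the same scale. Two versions of ITCN circulate, and the one used here reportedly has its threshold fixed at 0.0. Its densities are about 1.6 times those obtained by hand. A proportional excess also enlarges the standard deviation, and sample size depends on its square. Using the raw pilot could therefore call for about two and a half times as many animals as necessary.

If the plug-in shows no threshold field, reanalyse the pilot with the UC Santa Barbara version set to 0.1. Calculate one mean density per animal and take the standard deviation, s. For 80% power at a two-sided 5% level, each group needs approximately 16 × s² / d² animals, where d is the target difference.

When reanalysis is impossible, multiply the original densities by 0.63. This conversion rests on sparse evidence and describes means, so the resulting spread is only a guide. Check it against blind hand counts of the same areas, drawn from every turn, before committing animals.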